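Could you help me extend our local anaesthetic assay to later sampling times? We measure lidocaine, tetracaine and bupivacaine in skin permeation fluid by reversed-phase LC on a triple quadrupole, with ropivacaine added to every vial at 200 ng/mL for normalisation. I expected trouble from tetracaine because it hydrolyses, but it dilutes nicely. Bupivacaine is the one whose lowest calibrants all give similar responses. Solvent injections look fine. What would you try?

Most people would retune for better ionisation, but that also boosts any background from your internal standard. Ropivacaine differs from bupivacaine by one methylene group, so its constant spike may be setting your floor.

Inject ropivacaine alone at 20, 100 and 200 ng/mL in replicate, watching the bupivacaine transitions. If that signal scales, adopt the lowest spike with acceptable precision, or change lot or standard. Recalibrate, then estimate your quantification limit as ten times the standard deviation of the spiked-blank area ratio, divided by the slope. Pursue ionisation and losses if those blanks are clean.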